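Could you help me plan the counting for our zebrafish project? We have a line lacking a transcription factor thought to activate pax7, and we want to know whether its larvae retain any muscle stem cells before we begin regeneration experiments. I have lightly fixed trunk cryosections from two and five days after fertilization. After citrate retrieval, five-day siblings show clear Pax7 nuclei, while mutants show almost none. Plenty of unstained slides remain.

Most people would set a threshold on the siblings and count more larvae. That would repeat the same possible error in every fish. Removing an activator may leave stem cells alive with less Pax7, below a threshold that works perfectly for siblings.

Put your effort first into finding a stain that works on mutant cells.

1. Choose neighboring mutant sections, 10–12 µm thick, that contain muscle. Include the younger larvae, where more cells may remain, and rehydrate in PBS.
2. Give one set pH 6 citrate for 15 minutes at 95°C, followed by 20 minutes of cooling.
3. Give a second set 10 minutes in acetone at −20°C, followed by 10 minutes of air-drying. Give a third set citrate and then the acetone treatment.
4. Block all sets with 5% horse serum and 0.5% Triton for 1–3 hours at room temperature.
5. Leave the primary on overnight at 4°C, omitting it from one control per set. Wash, then add secondary for 45–60 minutes at room temperature.
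6. Judge the treatments by specific nuclear staining in the mutant, and use the best for every fish.

Cold acetone can reveal weak PAX7 in fetal mouse muscle, but the evidence is slight and may not carry over to fish. Your three sets will test that. Acetone can also damage epitopes and fluorescent proteins, so check any other labels you need.

Next, count positive nuclei per myosin-stained area, so smaller muscles do not masquerade as depletion. Examine MyoD and myogenin, or a lineage label, to look for cells that differentiated or stopped making Pax7. Record intensity as a separate outcome, using only slides processed alike.

Trust a five-day zero only after these checks, including successful detection in mutants at another age or location. Otherwise, describe the cells as undetected with this protocol.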